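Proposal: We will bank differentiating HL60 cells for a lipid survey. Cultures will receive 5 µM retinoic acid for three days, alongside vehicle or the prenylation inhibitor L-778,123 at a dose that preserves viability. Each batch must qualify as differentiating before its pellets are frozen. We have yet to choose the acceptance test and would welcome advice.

Review: Most readers will worry about banking dying cells, but the chosen dose answers that. My concern is that a broadly acting drug will be present while the cells build whatever feature you score. If it interrupts the building, the test fails even though the underlying process continues. The proteasome inhibitor MG132 sets such a trap: meant to reveal an introduced protein's destruction, it can also deplete that protein's mRNA, for unknown reasons.

Here, surface markers need vesicle transport, which relies on prenylated proteins. That is probably why continuous L-778,123 keeps surface CD11b low in differentiating cells. It also suppresses nuclear lobulation, so cytometry and a stained smear would jointly reject good batches.

Please base acceptance on Day 3 RT-qPCR for ITGAM, ITGB2 and JAML, using a reference verified as stable. Require induction well above untreated and drug-only cultures, in the pattern seen with retinoic acid plus vehicle. For confirmation, remove both agents from a sister flask at 24 hours and look for surface markers and respiratory burst on Day 3. Leave lobes out of the criteria, since washout does not restore them.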